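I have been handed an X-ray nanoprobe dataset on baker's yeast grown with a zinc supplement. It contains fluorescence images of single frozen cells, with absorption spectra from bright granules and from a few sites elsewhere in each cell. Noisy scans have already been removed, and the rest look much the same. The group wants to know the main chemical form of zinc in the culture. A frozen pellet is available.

A quick answer would assign the granules' chemistry to zinc that nobody has measured. The scans outside the granules survived because they had enough signal, so I may just be comparing rich sites with fairly rich ones. The faint remainder of each cell could contain most of the zinc, bound differently. More scans like these would not tell me.

What I need most is bulk XANES of that pellet, kept frozen so that compartments do not mix. I will set it against the granule spectra, with identical references and calibration, and take my answer for the culture from the pellet.

I also want to see where the surviving sites fall on a thickness-corrected intensity histogram. If none is low, I can recover the rejected scans and sum those from faint regions.

Then I will try to rebuild the pellet spectrum from the nanoprobe spectra. If I cannot, I will suspect a missing pool. Evidence on how large such gaps are is thin, though, and handling can also cause them, so I would check with a wide beam on the intact mapped cells.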